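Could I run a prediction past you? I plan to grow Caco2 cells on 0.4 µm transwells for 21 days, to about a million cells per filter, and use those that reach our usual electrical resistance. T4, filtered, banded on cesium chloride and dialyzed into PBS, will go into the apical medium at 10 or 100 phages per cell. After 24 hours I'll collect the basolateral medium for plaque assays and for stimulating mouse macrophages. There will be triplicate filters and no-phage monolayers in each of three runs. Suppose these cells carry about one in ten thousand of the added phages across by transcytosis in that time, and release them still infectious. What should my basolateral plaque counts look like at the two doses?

The first thing I notice is that one in ten thousand is a very small fraction, so if the preparation opened up the monolayer, leakage could rival transcytosis. Is there anything in it that would do that? T4 doesn't infect human cells. Filtration and banding remove bacteria and most lysate debris, and dialysis removes the cesium. Some endotoxin will remain, but differentiated Caco2 cells respond weakly to it from the apical side, and a concentrated, banded stock will be heavily diluted to reach your doses.

Then there's size. T4 is roughly 200 nm long and 90 nm wide, while the routes through tight junctions are around a nanometre to perhaps ten nanometres across. Modest loosening wouldn't let it through. You'd need real holes or cell loss, and I see no reason for purified phage to cause those in 24 hours in mature monolayers that passed your resistance check. So I'd expect the counts to follow your transcytosis figure.

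With a million cells per filter, you're adding 10⁷ or 10⁸ phages. Taking those as infectious titres, one in ten thousand gives about 1,000 plaque-forming units per basolateral compartment at the low dose and about 10,000 at the high dose. The 0.4 µm pores are wide enough for the released phage to pass.

If your basolateral volume is 1.5 mL, that's roughly 700 and 7,000 per mL. Plating 100 µL undiluted should give about 70 plaques at the low dose and about 700 at the high dose, so plate a tenfold dilution of the latter to bring it to about 70 as well. Individual filters and runs will scatter around those values, but you should see easily countable plaques at both doses, about a tenfold difference between them, and none from the no-phage monolayers.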